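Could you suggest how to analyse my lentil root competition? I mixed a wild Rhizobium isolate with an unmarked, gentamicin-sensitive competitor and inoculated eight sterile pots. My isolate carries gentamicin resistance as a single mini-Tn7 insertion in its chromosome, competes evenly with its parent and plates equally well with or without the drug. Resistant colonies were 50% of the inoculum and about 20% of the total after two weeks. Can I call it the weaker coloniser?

Yes, provided the pots agree. Selective counts can understate a wild isolate when its marker sits on a plasmid that cells shed without antibiotic. Your marker is chromosomal and already checked against the parent, so the usual analysis applies.

Count the competitor as total minus resistant colonies. For each pot, calculate [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the final and initial resistant shares. Your figures give about 0.25, a fourfold disadvantage. Average the log indices across pots and report the back-transformed mean with its confidence interval.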